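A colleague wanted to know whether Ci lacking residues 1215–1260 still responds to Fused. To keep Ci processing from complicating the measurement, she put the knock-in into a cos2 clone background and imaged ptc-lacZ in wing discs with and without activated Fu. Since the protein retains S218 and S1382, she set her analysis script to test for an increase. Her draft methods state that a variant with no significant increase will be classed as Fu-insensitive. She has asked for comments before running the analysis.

The classification would be unsafe, because she predicted only from the retained sites. Her deletion removes S1230. Without Cos2, activated Fu strongly stimulates intact Ci but fails to stimulate, and often inhibits, variants missing a site cluster. This includes hyperactive deletions that respond strongly when Cos2 is present. She should expect a fall or no change, and her one-sided test would conceal a fall.

She should compare smo clones with smo cos2 clones, each with and without activated Fu, using the knock-in as the only Ci source alongside dose-matched wild type. She should divide clone intensity by wild-type border intensity from the same experiment, subtract activity without added Fu, and test two-sided. A wild-type rise without Cos2 will confirm that the kinase works. Full-length Ci staining will reveal protein loss, and anterior Engrailed will help if the reporter saturates.

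The label "Fu-insensitive" must also await a comparison of borders with and without Fu kinase activity. Evidence for the reversal is limited, and attributing it to S1230 requires point mutants.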